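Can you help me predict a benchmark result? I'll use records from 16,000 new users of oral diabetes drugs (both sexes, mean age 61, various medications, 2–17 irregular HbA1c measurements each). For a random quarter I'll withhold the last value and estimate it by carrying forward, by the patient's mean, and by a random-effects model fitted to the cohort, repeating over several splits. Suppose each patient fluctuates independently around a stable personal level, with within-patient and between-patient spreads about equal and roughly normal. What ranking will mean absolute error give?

Let σ be the within-patient standard deviation and n the number of values left after withholding, from 1 to 16. Carrying forward has error variance 2σ², and the patient's mean has σ²(1 + 1/n). With equal variance components, the random-effects model shrinks that mean toward the cohort average with weight n/(n + 1) on the patient's data, giving σ²[1 + 1/(n + 1)]. For normal errors, mean absolute error is about 0.8 times the square root of each variance.

If the ranking proved wrong despite agreeing across splits, the cause would be something every split shares. One candidate is pooling dissimilar patients. However, stable differences due to age, sex or medication are already part of the between-patient spread, and the model adjusts its shrinkage for measurement count. Sparsely measured patients would need to be markedly atypical for shrinkage to hurt overall, and nothing here suggests that.

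Another candidate is drift after starting treatment, which would favour the latest value. That matters in real HbA1c records, but independent fluctuation around a stable level excludes it here.

The random-effects model should therefore have the lowest error, followed closely by the patient's mean, with carrying forward clearly worst. With four remaining values, the errors are about 0.87σ, 0.89σ and 1.13σ respectively. With only one, the two simple methods tie at 1.13σ against the model's 0.98σ. With sixteen, the model and mean are practically tied at 0.82σ, so the model's advantage comes mainly from short records.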